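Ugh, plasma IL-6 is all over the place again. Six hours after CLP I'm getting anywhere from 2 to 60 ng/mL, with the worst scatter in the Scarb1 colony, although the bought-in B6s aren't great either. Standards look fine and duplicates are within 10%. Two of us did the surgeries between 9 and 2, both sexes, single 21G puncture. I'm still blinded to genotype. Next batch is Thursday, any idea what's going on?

My bet is variable CLP severity between surgeons, with sex and time of day adding noise. The extra Scarb1 scatter may be real, since any nulls lack a normal corticosterone response and can overshoot on IL-6.

Plot log IL-6 by surgeon, sex and surgery time, starting with the B6s, and have a colleague check genotype so you stay blinded.

On Thursday, use one surgeon and a two-hour window, with sexes and genotypes balanced. Measure the ligated length, extrude the same amount of stool, standardize warming and fluids, and bleed each mouse exactly six hours after its own puncture. Take temperatures then too, as cold mice with high IL-6 suggest real severity, and save plasma for corticosterone.

Severalfold scatter is normal. If it stays near thirtyfold, consider frozen cecal slurry.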